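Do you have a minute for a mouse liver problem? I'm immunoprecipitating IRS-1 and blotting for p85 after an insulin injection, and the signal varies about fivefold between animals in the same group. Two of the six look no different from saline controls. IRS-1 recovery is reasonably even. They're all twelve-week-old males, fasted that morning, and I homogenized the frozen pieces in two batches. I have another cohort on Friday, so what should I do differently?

My bet is uneven insulin delivery, with two missed injections if you dosed intraperitoneally. Before Friday, blot your existing lysates for phospho-Akt. If those two are flat, suspect delivery or timing. If they responded, suspect phosphotyrosine loss during processing, especially if they shared a batch.

On Friday, stagger the mice so each fasts five hours. Inject freshly diluted insulin, about 1 U/kg, into the vena cava under anesthesia, and freeze-clamp the same lobe at exactly three minutes. If you haven't practiced that, stay intraperitoneal and collect at ten minutes.

Homogenize straight from frozen, in one session with groups interleaved, using cold buffer with freshly added 1 to 2 mM activated vanadate. Normalize p85 to recovered IRS-1, and decide beforehand what counts as a failed injection.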